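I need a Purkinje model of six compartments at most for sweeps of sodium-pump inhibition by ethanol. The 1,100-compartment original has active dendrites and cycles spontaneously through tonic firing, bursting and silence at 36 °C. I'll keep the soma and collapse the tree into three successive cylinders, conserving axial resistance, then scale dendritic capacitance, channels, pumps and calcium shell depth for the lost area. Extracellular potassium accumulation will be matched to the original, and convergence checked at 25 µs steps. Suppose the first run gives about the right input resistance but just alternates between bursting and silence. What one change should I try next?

If bursting and silence still alternate, the slow cycle has survived, and what I have lost is the interval when the soma fires without setting off dendritic calcium spikes. Correct input resistance says little about that, because it measures a steady, small-signal load rather than how spikes spread into active membrane.

Could the time step be responsible? The convergence check should expose that, and integration error seems unlikely to erase a whole firing phase. Potassium is more tempting, since its accumulation pushes the dendrites towards bursting, and slowing it might buy back some tonic firing. But I will already have matched it to the original, and it is one of the routes through which pump inhibition acts. Retuning it, or the pumps, would bias the ethanol sweeps.

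I could instead lower dendritic calcium conductance or strengthen the opposing potassium currents. Yet channels, capacitance and shell depth have been scaled together, so their balance and the calcium transients should be roughly preserved. Altering them would sacrifice that correspondence without addressing anything the reduction obviously changed.

What it did change is the geometry. In the full tree, somatic spikes fade across many branch points, and different branches reach threshold at different times. Three cylinders turn that into three large, uniform patches, the first directly beside the soma. Conserving axial resistance during the collapse does not guarantee the same attenuation of fast signals. Somatic firing could therefore recruit a large block of calcium channels as soon as it resumes, skipping the tonic phase. That points to electrical separation, and I have two compartments to spare.

I'll insert one short, thin, passive compartment between the soma and first cylinder, making five, and raise its axial resistance gradually with everything else fixed. I think this is somewhat more likely than not to restore all three phases. Too much resistance risks isolating the dendrite, so I'll take the smallest value that recovers tonic firing while keeping input resistance near the original.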